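Three chains of ANGPTL3 must assemble before this blood protein can inhibit endothelial lipase. I read today that serum appears to hold mostly lone chains, which standard antibody tests count along with the assemblies. The working fraction therefore looks much larger than it is.

My other reading concerned silicone sheets that sample pollutants from tissue. Fat creeps in with its own pollutants and raises the reading, by different amounts in different organs, perhaps because their fats differ. Neither method can tell its target from the company it keeps.

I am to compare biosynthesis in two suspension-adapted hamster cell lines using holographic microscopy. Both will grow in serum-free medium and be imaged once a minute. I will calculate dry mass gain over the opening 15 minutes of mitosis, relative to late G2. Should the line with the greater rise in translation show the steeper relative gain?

I too have an indiscriminate signal, so anything accumulating beside my target will be added to it. Macromolecules are my active assemblies, and solutes entering during mitotic swelling could be my lone chains. I would expect any error to be upward, and if it differs between lines, as fat does between organs, the ranking could reverse. That remains a suspicion for hamster cells and optical measurements.

In mouse lymphoblasts, swelling can account for the early-mitotic rise in buoyant mass gain, possibly through ions, even as translation climbs. So I'll image each line with vehicle and with EIPA to block swelling, initially at 10 µM, kept on from one to four hours before mitosis. I'll rank the inhibited rates only after confirming, in each line, suppressed swelling, normal G2 growth and unchanged translation.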